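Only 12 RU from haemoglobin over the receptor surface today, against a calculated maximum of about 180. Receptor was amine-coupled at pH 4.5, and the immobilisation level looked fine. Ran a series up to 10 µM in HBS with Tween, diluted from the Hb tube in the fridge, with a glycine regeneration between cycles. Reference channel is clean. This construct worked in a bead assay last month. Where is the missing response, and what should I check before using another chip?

Most likely the receptor is on the chip but largely inactive, since the immobilisation level only measures mass. Either coupling damaged it, through the low pH or modification of lysines near the binding site, or the glycine did. The stored Hb is the next suspect.

Look at today's sensorgrams first. If binding was better before the first glycine pulse, or repeats of one concentration decline, suspect regeneration. Remember that start-up cycles may have exposed the surface before it ever saw Hb. A series that plateaus near 12 RU means few active sites, whereas one still climbing at 10 µM points to weak binding or poor analyte. Check the calculation too, although assuming tetramer when dimer binds only explains a factor of two.

Then take a spectrum of the Hb. OxyHb has peaks at 415, 541 and 577 nm, while a Soret band nearer 405 nm and a bump at 630 nm indicate metHb, which loses haem more readily. Inject fresh, gel-filtered Hb over the existing surface, and if the response returns, you don't need another chip. Otherwise, repeat the bead assay with today's receptor and both Hb samples, including receptor briefly exposed to pH 4.5 or your glycine and then neutralised. If untreated receptor fails with fresh Hb, you need a new prep. If everything binds, the coupling chemistry is the likely culprit. Also check whether the bead assay contained something your HBS lacks: CD163, for example, needs calcium, and haptoglobin for tight binding.

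For the next surface, capture the receptor at neutral pH through a tag or a single biotin, ideally as it was held on the beads. Use fresh Hb and single-cycle kinetics to avoid regeneration, and confirm activity with one injection before running the series. If you must amine-couple, try pH 5 to 5.5 with shorter activation, provided the receptor still preconcentrates, and let the Hb wash off in buffer.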